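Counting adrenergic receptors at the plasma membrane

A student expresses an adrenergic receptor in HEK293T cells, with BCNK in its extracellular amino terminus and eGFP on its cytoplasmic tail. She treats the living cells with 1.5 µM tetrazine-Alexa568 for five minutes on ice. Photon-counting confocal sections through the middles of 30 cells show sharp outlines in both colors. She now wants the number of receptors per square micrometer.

Sharp outlines can appear with only a fifth of the receptors labeled. Although solution kinetics predicts half to complete reaction, labeling on cells slows abruptly after a minute or two, so trusting that prediction can underestimate density as much as fivefold. Extra time, warmth or dye adds little, and extra dye can injure cells. She should measure the fraction instead.

1. She reacts some dye with 500-fold excess BCNK for 30 minutes to relieve quenching.
2. Using fluorescence correlation spectroscopy at her imaging settings, she measures brightness, B = count rate / particle number, for this dye and for eGFP in solution.
3. She applies one membrane mask to both unsaturated channels and computes N = mean counts / (pixel dwell time × B), dividing the eGFP value by 0.8 for dark molecules.
4. Efficiency is then N(dye) / N(eGFP), and density is N(eGFP) / (πw₀z₀), where w₀ and z₀ are the lateral and axial focal radii.

Laboratories disagree about the shortfall, so her own ratio must decide whether it applies to this receptor.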